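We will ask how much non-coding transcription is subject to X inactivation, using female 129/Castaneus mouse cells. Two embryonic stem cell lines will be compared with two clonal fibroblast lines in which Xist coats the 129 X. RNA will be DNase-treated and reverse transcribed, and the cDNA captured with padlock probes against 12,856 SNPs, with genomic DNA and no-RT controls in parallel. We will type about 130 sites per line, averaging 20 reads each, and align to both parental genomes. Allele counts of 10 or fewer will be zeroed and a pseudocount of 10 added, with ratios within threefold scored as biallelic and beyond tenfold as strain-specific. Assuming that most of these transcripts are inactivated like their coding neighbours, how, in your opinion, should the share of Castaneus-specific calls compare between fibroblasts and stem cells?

The cells themselves should provide a clear contrast. An undifferentiated female stem cell transcribes both X chromosomes, whereas each clonal fibroblast keeps its 129 X silent through successive divisions. Brief washing and harvesting will not reverse that silencing. Stem cells can lose an X or begin differentiating in culture, but a large fraction would have to do so in the same direction to mimic the fibroblasts, and the genomic DNA would reveal chromosome loss.

The greater difficulty arises after the molecules have been counted. Threefold and tenfold cutoffs are somewhat arbitrary, which would matter little if complete silencing produced a ratio far beyond both. Here it does not. A perfectly inactivated site with 20 Castaneus reads and no 129 reads becomes 30 against 10 after the pseudocount. That is exactly threefold, at the edge of the biallelic class. With 15 reads, the ratio is 2.5 and the site is firmly called biallelic. Exceeding tenfold requires more than 90 Castaneus reads, even with none from the other allele.

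Padlock capture is uneven, so some sites will reach that depth. However, 130 sites averaging 20 reads provide only about 2,600 reads, enough for at most 28 such sites if the others received almost nothing. A realistic share is roughly a few percent, selected for abundance and capture efficiency.

The Castaneus-specific share should therefore be near zero in stem cells and only slightly higher in fibroblasts, despite widespread inactivation. Most silenced sites will be scored as biallelic or intermediate, falsely suggesting extensive escape. The remedy is to analyse raw allele fractions with a binomial or beta-binomial model, using genomic DNA to calibrate allelic bias and leaving poorly covered sites uncalled, or to sequence to several hundred reads per site. The expected large Castaneus excess in fibroblasts should then appear.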